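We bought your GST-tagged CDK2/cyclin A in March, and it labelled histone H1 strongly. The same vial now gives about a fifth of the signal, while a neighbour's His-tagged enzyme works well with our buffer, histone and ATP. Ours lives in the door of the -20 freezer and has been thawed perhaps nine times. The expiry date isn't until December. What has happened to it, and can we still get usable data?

Your enzyme has most likely lost activity through repeated thawing and the temperature swings in the freezer door. The expiry date assumes storage as on the datasheet, usually in aliquots at -70 to -80 °C. Your neighbour's result clears the buffer, histone and ATP, and the tag wouldn't explain a decline in the same vial. The lost activity won't return, but a fifth is often enough to work with.

1. Thaw the vial once more on ice, mix gently and spin cold for five minutes at full speed. Snap-freeze the supernatant, undiluted, in single-use aliquots in low-binding tubes, and store them at -80 °C.

2. Test one aliquot at one, two and five times your usual amount, sampling at 10, 20 and 40 minutes at 30 °C. Include a no-enzyme blank and your neighbour's enzyme as a positive control. Use fresh 1 mM DTT and 0.1 mg/ml BSA to limit oxidation and losses to plastic.

3. Choose conditions where the signal is well above background and rises linearly with time and enzyme. Two to three times the enzyme for twice as long should bring you near your March signal. Keep the stock to about a tenth of the reaction volume, since its glycerol and salt can inhibit.

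4. If the signal is still weak and you use radiolabel, expose for longer or raise the proportion of hot ATP. Check its reference date too, because phosphorus-32 halves every 14 days, which can exaggerate the drop since March.

If the response is linear, the vial is fine for identifying substrates and making comparisons within an experiment. Don't pool raw signals with your earlier data or calculate turnover numbers, because you no longer know the active concentration.

Replace it if you need those numbers, if the reaction stalls early or if a weak substrate stays undetectable. Aliquot the new vial at its first thaw, and run a histone reference in each experiment to catch any drift.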